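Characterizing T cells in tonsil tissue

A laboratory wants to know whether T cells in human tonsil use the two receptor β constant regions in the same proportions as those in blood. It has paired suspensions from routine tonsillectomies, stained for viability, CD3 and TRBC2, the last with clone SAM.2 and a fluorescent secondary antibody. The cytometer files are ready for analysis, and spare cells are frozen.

The usual approach is to count everything above a negative control, but this misses TRBC2+ cells that stain dimly. Anti-TRBC2 clones are not interchangeable. With indirect staining, SAM.2 can miss anything from a few of its targets to over a third, depending on the donor. Dividing by the sum of TRBC1 and TRBC2 single positives would leave a bias, since the missed cells never reach the numerator.

Restain with anti-TRBC2, directly conjugated anti-TRBC1 (JOVI.1), CD3, TCRγδ and a viability dye. JX1.1 and KFNM are reasonable anti-TRBC2 candidates. Confirm that JOVI.1 keeps its brightness and that any secondary binds only its intended primary. Gate live, single CD3+TCRγδ− lymphocytes.

Reagents perform differently between laboratories, so first test blood from several healthy donors. Require two distinct clusters, about 1–2% double positives and at most a few percent double negatives. Then report TRBC2+ cells as a percentage of all αβ T cells.

Counting TRBC1-negative cells instead is a fallback for healthy cells with two clean peaks. Tonsils contain recently activated cells, which may look negative because they have lost surface receptor.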